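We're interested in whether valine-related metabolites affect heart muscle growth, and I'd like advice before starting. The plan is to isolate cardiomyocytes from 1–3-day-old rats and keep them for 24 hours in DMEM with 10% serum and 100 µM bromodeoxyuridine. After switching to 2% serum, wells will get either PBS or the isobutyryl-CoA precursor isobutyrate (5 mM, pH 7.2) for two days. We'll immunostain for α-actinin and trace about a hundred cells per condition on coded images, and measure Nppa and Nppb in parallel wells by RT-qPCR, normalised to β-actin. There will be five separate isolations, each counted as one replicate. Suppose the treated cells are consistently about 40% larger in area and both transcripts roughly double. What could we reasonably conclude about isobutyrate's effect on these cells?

Let's put the two readouts side by side. We have larger α-actinin-positive cells and higher Nppa and Nppb across five independent isolations, which is the usual pattern of neonatal cardiomyocyte hypertrophy. Tracing identified myocytes, with bromodeoxyuridine in the initial culture, makes fibroblast overgrowth a poor explanation.

Could 5 mM isobutyrate simply be injuring them? Stress can induce natriuretic peptide genes, and losing neighbours could let survivors spread. But to gain 40% in mean area that way, we would need substantial cell loss or strongly selective death of small cells, which should be evident in the images. Injured myocytes more often shrink, round up and lose their striations. The solution is neutralised and adds only roughly 10 mOsm to about 300, so acid or osmotic injury is unlikely too. We can check cell density and sarcomeres in the same images, but toxicity is a poor fit.

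We might also wonder about β-actin, which can change with growth. It would have to halve to manufacture both doublings, whereas hypertrophy tends, if anything, to raise it. It also cannot explain the larger cells.

We can reasonably conclude that 5 mM isobutyrate for two days induces a hypertrophic response in cultured neonatal rat cardiomyocytes, with about 40% greater area and doubled marker expression. Whether it acts through isobutyryl-CoA, deacetylase inhibition or a short-chain fatty acid receptor is a separate question, as is whether endogenous valine metabolites reach effective levels in the heart.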